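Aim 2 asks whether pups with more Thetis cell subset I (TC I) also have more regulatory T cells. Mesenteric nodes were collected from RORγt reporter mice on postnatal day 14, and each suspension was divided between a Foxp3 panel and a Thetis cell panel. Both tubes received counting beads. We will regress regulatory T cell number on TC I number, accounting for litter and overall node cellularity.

The predictor will be total TC I, defined independently of RORγt. Expression in this subset is so weak that a reporter gate would omit up to about half of the cells. A slope fitted to reporter-positive counts could therefore reflect differences in RORγt expression between pups as well as differences in abundance. RORγt-Cre fate mapping would leave most of the omitted cells undetected.

Before fitting the model, we will select live, single, CD45+, lineage-negative, CXCR6−, MHCII-high events and accept all NCAM1+ cells, using a fluorescence-minus-one boundary. Each pup's total will be gated events × (beads added ÷ beads acquired) ÷ the fraction of its suspension stained with the Thetis cell panel.

Reporter-positive and reporter-negative fractions will be tabulated per pup as secondary variables. We will not substitute a doubled reporter-positive count, which would carry the same distortion into the regression. Because support for this gate is limited to one reporter, age and site, we will check the reporter-negative cells for AIRE in spare littermates before interpreting any association.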